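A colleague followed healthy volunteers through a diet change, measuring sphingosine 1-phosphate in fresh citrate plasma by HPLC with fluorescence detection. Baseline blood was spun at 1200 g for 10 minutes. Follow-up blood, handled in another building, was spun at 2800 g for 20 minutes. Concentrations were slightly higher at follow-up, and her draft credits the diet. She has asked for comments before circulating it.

The increase could come from processing. Harder centrifugation seems certain to lower S1P by removing platelets, but once most are gone, prolonged hard spinning can nudge it upward, possibly through erythrocyte compression.

This is not seen everywhere, and identical settings clear platelets differently between laboratories. She should divide fresh blood from several donors between both procedures and count residual platelets. Only if both are cleared should she expect the baseline procedure to read lower. She should then multiply baseline values by exp(mean(ln(hard/moderate))) from those pairs and reassess the diet effect.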